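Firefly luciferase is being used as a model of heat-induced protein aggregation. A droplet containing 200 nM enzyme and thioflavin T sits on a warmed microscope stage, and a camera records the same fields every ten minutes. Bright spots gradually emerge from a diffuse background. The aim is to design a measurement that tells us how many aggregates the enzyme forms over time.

Let N(c) be the number of aggregates formed at dye concentration c, and let p(c) be the fraction detected. The observed count is approximately

C = N(c) × p(c).

Choosing dye for the brightest picture assumes that N is constant. However, dye present during assembly can lower N, as 10 µM does with dilute p53. A rising p can then conceal a falling N.

To separate them, grow reactions at c = 0, 0.5, 1, 5 and 10 µM, and bring all to a common concentration s just before endpoint imaging. Provided the particles stain alike,

C(c)/C(0) = [N(c) × p(s)]/[N(0) × p(s)] = N(c)/N(0).

A ratio below one, beyond replicate scatter, therefore indicates inhibition. Compare areas and intensities too, since growth can change without changing counts.

It follows that you should choose the smallest c that permits live detection while matching the dye-free reaction. Start near 1 µM, although that value comes from p53 alone and needs this check for luciferase. To raise p without adding dye, average about 50 exposures of 50 ms and bandpass filter the result.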